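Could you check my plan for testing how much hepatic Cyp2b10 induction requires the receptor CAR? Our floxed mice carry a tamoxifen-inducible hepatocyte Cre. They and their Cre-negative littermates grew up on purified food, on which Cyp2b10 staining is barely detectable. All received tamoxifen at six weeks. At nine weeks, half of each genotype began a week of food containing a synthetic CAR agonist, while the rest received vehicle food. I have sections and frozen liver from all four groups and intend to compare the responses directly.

A stained section shows the protein present at collection, including any made before the receptor was deleted. That matters when a dietary ligand has already switched the target on. Expression can then linger for weeks after deletion and make the gene look independent of its receptor. The remedy in such cases is to withhold the ligand, delete the receptor, and only then supply the ligand.

Your mice first met the agonist three weeks after tamoxifen, and their rearing diet leaves Cyp2b10 barely detectable. There was no induced pool to carry over, so go ahead with your comparison.

1. Verify loss of CAR in the frozen liver. Other liver cell types keep the floxed allele, so some intact DNA will remain even after efficient hepatocyte deletion.
2. Check food intake records to confirm that both genotypes received similar amounts of agonist.
3. Stain all four groups together and image them with identical settings, avoiding saturation.
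4. With genotype and diet concealed, measure the Cyp2b10 signal in hepatocytes. Sample central and portal zones consistently, and record strong and weak staining separately.
5. Average the fields to obtain one value per mouse. Confirm that the vehicle groups are low and that treated controls respond clearly.
6. For each genotype, calculate induction as the agonist mean minus the vehicle mean.
7. Estimate dependence as 1 − (knockout induction / control induction), and obtain a confidence interval by resampling mice within groups.

A value near one means that nearly all the response requires hepatocyte CAR. If patches of strong staining remain, check whether those cells escaped deletion before proposing a second receptor. Report the result as a requirement for induction, since you have not tested the maintenance of established expression. You need no new cohort or change of diet.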